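Chromosome ends can reverse the divergence–recombination relationship

On at least one great ape chromosome, analysed in 1 Mb windows with a human recombination map, removing the ends reverses the relationship between sequence divergence (dXY, not FST) and recombination rate. Over the whole chromosome, their covariance is positive and rises with the time since populations split. In the middle half, it is negative and falls with split time. The ends recombine more and diverge faster, so including them masks the interior relationship.

It is natural to use the whole chromosome and expect that trimming would only flatten the trend. Relying on the whole chromosome can give you the wrong sign for the interior. However, results differ between labs, so check for the reversal in your own data. It is unproven for other chromosomes, cutoffs and species.

One possible explanation for the negative trend is that purifying selection works more efficiently where recombination is higher, lowering substitution rates. This is unproven. Interior windows with higher recombination could instead have lower mutation rates or more constrained sequence.

By default, compute the covariance in 1 Mb windows for both the whole chromosome and its middle half. Plot covariance against split time, rather than only correlation, which is noisier for recent splits. Do the same for exon density. Its covariance with divergence does not reverse on this chromosome: it declines either way, and more linearly without the ends. Trimming discards half the windows, and you cannot assume that it isolates selection or removes GC-biased gene conversion.

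A few unusual windows could drive the trend, and population pairs share windows and branches, so they are not replicates. For each chromosome, estimate intervals for both slopes of the divergence–recombination covariance against split time, resampling the same genomic blocks for all pairs. Try one or two other cutoffs that still exclude the ends. If the interior interval stays below zero while the whole-chromosome interval is above zero, report a reversal. Otherwise, do not claim one, and treat an interval spanning zero as inconclusive.

In either case, report the two slopes side by side, and do not attribute a negative slope to selection on its sign alone.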